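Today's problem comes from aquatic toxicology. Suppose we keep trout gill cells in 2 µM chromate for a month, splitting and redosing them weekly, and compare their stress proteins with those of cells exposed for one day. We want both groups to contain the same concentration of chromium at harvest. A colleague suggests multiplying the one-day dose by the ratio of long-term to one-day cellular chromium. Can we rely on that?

Consider what happens without any adjustment. Human A549 cells, split and redosed twice weekly in 1 µM chromate, settle at about a third of their 24-hour chromium level. Dose both groups alike, and you confound duration with a threefold difference in internal dose. Raise the short dose to imitate accumulation, and you make it worse.

Our fish cells, on their own schedule, may behave differently, so we need their ratio. Run the long exposure for two weeks, harvesting weekly, alongside untreated cells and a 24-hour exposure at 2 µM. Divide each pellet's chromium by the product of cell number and mean cell volume. If the long-term level is lower, multiply 2 µM by the long-term level over the one-day level.

How far should you trust that answer? It will be right if one-day uptake is proportional to dose, which we have yet to check. So we will test the calculated dose with two lower and two higher ones under comparable culture conditions, and give the stress-protein experiment the interpolated dose that reproduces the long-term level.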